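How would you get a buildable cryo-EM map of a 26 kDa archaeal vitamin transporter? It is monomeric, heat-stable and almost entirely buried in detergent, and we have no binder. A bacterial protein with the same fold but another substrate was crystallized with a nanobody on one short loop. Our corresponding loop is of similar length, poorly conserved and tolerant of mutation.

You'll need a handle for alignment, and a handle that wobbles puts its load in a different place in every image. Fusing BRIL risks this, probably through bending junctions, and could leave your transporter's side chains averaged away.

I'd first transplant the bacterial epitope, since the different substrate is no obstacle. Exchange the whole segment where the backbones superpose, preserving register and using no linkers, and bring along nearby support and contact residues. Copy TC-Nb4's Fab-binding framework residues into the nanobody, then enlarge it with the universal NabFab and the anti-Fab elbow nanobody.

This can expose side chains, but the evidence is one protein with a different fold, so keep BRIL in reserve. Check that activity survives and all four components coelute, then commit to a full dataset only if the transporter's own helices show detail in a pilot.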